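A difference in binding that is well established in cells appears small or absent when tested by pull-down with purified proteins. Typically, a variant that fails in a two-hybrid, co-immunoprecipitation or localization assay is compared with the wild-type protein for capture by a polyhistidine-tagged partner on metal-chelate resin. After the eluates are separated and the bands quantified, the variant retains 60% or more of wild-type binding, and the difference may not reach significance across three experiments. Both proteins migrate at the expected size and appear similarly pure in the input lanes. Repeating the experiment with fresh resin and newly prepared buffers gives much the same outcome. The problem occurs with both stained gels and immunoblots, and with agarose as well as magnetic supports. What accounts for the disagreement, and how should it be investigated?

The likeliest explanation is that the pull-down is near saturation. Purified proteins are often used far above their dissociation constant, which hides differences in affinity. At 5 µM free prey, dissociation constants of 0.1 and 2 µM give 98% and 71% occupancy, despite differing twentyfold. Densely loaded resin compounds this by favoring rebinding and avidity.

The quickest test is to reduce the bait five- to tenfold and titrate both prey proteins in threefold steps, from about 10 nM to 10 µM, with identical washes and bait-free controls. Curves that separate at low concentrations support saturation. If they overlap, consider the following:

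- Nonspecific binding or aggregation may supply much of the signal. Use freshly gel-filtered prey, 20 to 40 mM imidazole and 0.05% Tween 20, and check capture by an unrelated tagged bait.
- Dividing by recovered bait may shrink the difference if wild-type prey helps retain bait through imidazole washes. Check against a bait-only control. If recovery depends on prey, compare background-subtracted prey at fixed bait input and report bait separately.
- The variant may be unstable or poorly expressed in cells. Compare soluble cellular levels and melting temperatures, then retest at matched expression.
- The cellular difference may depend on a modification, competitor or additional partner. Add extract, or purify the proteins from the native host.

If the result remains ambiguous, measure affinity in solution by fluorescence anisotropy or calorimetry, which avoids washing altogether.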